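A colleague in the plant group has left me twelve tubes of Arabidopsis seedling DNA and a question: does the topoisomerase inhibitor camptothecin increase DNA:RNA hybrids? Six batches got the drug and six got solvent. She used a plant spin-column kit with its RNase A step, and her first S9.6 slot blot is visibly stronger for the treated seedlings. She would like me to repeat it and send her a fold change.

Dividing treated by untreated would assume that everything the antibody sees is hybrid. But seedlings are full of folded RNA, its double-stranded stretches can escape RNase A, and S9.6 binds them. A drug that disturbs transcription might change how much comes through, so the solvent samples aren't a valid background. Even rescue in plants overexpressing RNase H wouldn't decide it, since the RNA could fall along with the R-loops.

I'll make a matched pair from all twelve preps, with 300 ng per tube in RNase III buffer. Every tube receives 2 units of RNase III, and one of each pair receives RNase H on top. After three hours at 37°C come phenol/chloroform, ethanol precipitation and equal loading on one membrane.

The value I'll compare is the RNase III slot minus its doubly digested partner. That partner should be barely visible, or I'll need more enzyme.

I don't know how large the interference is in plant preps, so I'll run enzyme-free aliquots alongside to see. She'll get an approximate comparison, covering only hybrids that lasted through extraction.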